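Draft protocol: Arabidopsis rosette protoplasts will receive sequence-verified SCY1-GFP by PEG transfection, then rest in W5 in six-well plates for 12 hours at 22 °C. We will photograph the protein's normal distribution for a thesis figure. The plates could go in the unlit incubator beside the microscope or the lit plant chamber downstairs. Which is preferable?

Sequencing confirms the address, but this cargo must travel between compartments, and interrupted travel gives a false location. An NADPH sensor with an overlong linker similarly remains cytosolic despite its mitochondrial targeting peptide, for reasons unknown.

Your fusion could stop in the stroma, and the figure would present that as normal. This is what SCY1-GFP does in darkness. It reaches thylakoids in light, probably helped by the stronger proton motive force, so go downstairs.

1. Raise donors on reversed 12-hour days, so that incubation falls in their light period.
2. Keep the cells under that growth light for all 12 hours.
3. Leave one plate unlit to illustrate import alone.
4. Take the main figure from lit cells, confirming overlap with chlorophyll.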